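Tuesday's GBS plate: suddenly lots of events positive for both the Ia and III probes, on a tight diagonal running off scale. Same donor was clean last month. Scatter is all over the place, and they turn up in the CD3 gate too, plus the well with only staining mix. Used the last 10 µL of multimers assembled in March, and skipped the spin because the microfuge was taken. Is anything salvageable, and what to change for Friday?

These are almost certainly probe aggregates from the unspun dregs, since they appear without cells.

Tuesday may be partly salvageable. Gate tightly on live CD19-positive singlets and exclude the Ia/III diagonal, using the mix-only well as a guide. Keep the results, flagged, only if the CD3 gate is then clean and that donor matches last month. Otherwise repeat, especially for low frequencies.

For Friday:

- Assemble fresh multimers, quenching each with free biotin before pooling.
- Spin them at about 15,000 g for 10 minutes at 4°C and leave the bottom few microlitres behind.
- Flush the cytometer and run a mix-only well before thawing cells. If the diagonal persists, test each reagent and the buffer separately.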